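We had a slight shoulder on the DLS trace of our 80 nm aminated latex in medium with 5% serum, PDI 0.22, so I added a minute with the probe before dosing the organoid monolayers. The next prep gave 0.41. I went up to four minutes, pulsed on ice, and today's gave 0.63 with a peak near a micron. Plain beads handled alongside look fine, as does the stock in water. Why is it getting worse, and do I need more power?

The probe is probably causing it, so don't add power. Sonicating in serum-containing medium can aggregate aminated beads at settings that suit plain ones. The mechanism is uncertain, but denatured proteins may bridge the beads, and ice doesn't prevent damage at the tip.

1. Start fresh and skip sonication, since your stock is already well dispersed.
2. Add the beads dropwise to complete medium while gently vortexing, then dose promptly, as they can still clump slowly at 37 °C.
3. Confirm by DLS against a probed aliquot and medium alone, probed and unprobed. Large particles in the probed blank implicate protein aggregates or tip debris. Recheck the vortexed prep after your full exposure time.

If clumping persists, precoat the beads by adding them to neat serum, then dilute to 5%, since excess protein reduces bridging. Your original 0.22 is reasonable in serum, which can itself produce a small-size shoulder. Repeat any exposures made with the later preps, as aggregation changes the delivered dose.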